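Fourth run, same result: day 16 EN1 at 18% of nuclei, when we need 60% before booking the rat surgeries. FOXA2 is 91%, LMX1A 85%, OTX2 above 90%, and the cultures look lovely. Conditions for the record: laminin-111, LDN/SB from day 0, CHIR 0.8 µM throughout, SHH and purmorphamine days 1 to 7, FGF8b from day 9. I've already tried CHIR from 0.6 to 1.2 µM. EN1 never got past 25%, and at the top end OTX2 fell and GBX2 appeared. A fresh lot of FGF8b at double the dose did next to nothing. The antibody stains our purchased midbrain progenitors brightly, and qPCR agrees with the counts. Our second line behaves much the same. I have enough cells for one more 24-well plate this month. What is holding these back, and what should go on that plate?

My best bet is that Hedgehog stimulation stops too early. FOXA2, LMX1A and OTX2 become widespread before midbrain identity is complete, so withdrawal on day 7 can leave EN1 low while they look fine. Continuing purmorphamine can raise EN1 markedly, though the gain needs testing in these lines, and reaching 60% may also take a late CHIR boost.

The cells may also be too rostral, since subthalamic progenitors share those three markers but lack EN1. Raising CHIR from day 0 produces hindbrain before it rescues EN1, so the alternative is to start low and step up sharply on day 4. Finally, FGF8b may arrive too late, which doubling the dose wouldn't fix.

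I'll use one line and eight conditions with three wells each, leaving everything else unchanged:

1. The current protocol serves as the control.
2. Purmorphamine continues to day 16 at the current dose, typically 2 µM.
3. Purmorphamine and SHH both continue to day 16, with 7 µM CHIR from day 11.
4. CHIR rises from 0.8 to 3 µM on days 4 to 9.
5. CHIR rises to 5 µM over the same window.
6. CHIR rises to 7.5 µM, the standard early boost, though the best dose depends on medium and density.
7. CHIR stays at 0.8 µM, with 100 ng/mL FGF8b from day 5.
8. The 5 µM boost is combined with FGF8b from day 5.

Wells boosted early get 3 µM CHIR on days 10 and 11, then none. I'll match DMSO throughout and watch for toxicity, because these boosts are meant for dense cultures.

On day 16, two wells per condition get stained. The third is split between freezing and qPCR for EN1, OTX2, GBX2, HOXA2, BARHL1 and PITX2. Before plating, I can test leftover cDNA against the purchased progenitors, since high BARHL1 and PITX2 would support a rostral shift without costing any cells.

The winner needs at least 60% of nuclei positive for both EN1 and LMX1A, with FOXA2 and OTX2 preserved, because anterior hindbrain also expresses EN1. If EN1 rises but OTX2 falls, I'll shorten the boost or delay FGF8b, depending on the arm. If nothing moves, I'll adopt the Studer early boost protocol whole, including its medium, density and day 0 SHH. Surgeries get booked once the result repeats in independent runs.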